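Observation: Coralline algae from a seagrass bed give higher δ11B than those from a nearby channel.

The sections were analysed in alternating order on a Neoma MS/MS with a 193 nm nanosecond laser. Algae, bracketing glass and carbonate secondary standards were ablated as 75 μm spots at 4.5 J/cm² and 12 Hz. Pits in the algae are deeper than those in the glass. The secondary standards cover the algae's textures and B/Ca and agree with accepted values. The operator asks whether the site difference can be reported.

Assessment: The spot diameter was 75 μm on both algae and glass. Artificially high carbonate δ11B is a concern on this instrument when the sample beam is wider than the standard beam, typically after someone enlarges it to gain signal. Here the sample-to-standard area ratio is one, and the other laser settings agree, so that cause is absent.

The deeper pits do not change the assessment. Carbonates can ablate faster than glass, and equal diameters remain the right choice even at about double the ablation rate. There is no reason to repeat the work with narrower spots on the algae. The secondary standards independently support the session's accuracy.

Action: Reduce the data by ordinary bracketing against the neighbouring glass measurements. Average the spots within each specimen, then compare the sites using specimens as replicates. Report the difference with its uncertainty, together with the laser settings and secondary standard results. If it exceeds that uncertainty, treat it as a real isotopic difference between the algae. No beam-size adjustment is needed.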